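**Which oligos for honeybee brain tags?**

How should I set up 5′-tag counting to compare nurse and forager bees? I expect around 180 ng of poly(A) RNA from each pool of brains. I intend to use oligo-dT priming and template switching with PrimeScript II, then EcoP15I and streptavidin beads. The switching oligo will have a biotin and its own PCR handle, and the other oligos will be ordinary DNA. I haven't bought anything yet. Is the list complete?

**Best answer**

I would put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo. It seems backward when you want the beads to collect the other end of the transcript. But with an ordinary oligo-dT primer you should expect byproducts carrying that primer's sequence, and the modification suppresses them. Ask for biotin-TEG specifically, as the benefit hasn't been established for plain biotin.

Use both modified oligos at 1.2 µM in reverse transcription. Hydrolyze the RNA, then run three PCR cycles with the same modified oligo-dT primer and a biotin-TEG primer matching the switching oligo, at 0.3 µM each. The modification needs to stay the same through both reactions.

After digestion, your beads can hold poly(A)-end fragments alongside the 5′ tags, so keep that separate handle. Ligate your adaptor, amplify for twelve cycles between it and the handle, and cut out the band matching both adaptors plus the tag.

Your revised list should therefore have three biotin-TEG oligos: the oligo-dT primer, the switching oligo and its matching PCR primer.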